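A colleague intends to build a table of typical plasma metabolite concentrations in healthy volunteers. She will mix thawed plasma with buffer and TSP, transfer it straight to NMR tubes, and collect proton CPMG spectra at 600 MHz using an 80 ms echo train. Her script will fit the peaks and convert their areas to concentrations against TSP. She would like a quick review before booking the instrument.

The albumin will still be in those tubes. CPMG suppresses its broad signals, but protein goes on interacting with the small molecules, widening and weakening their peaks. TSP loses signal too, so it cannot serve as her concentration reference. Replacing it is only a start, since her metabolites would still typically read up to 30% low, and lysine could be halved.

My bet is that the widening comes from molecules swapping rapidly between free and bound states. What she can rely on is that a shorter T₂ gives both a wider line and faster decay during the echo train, so extra width predicts lost signal. I would revise the plan as follows.

1. Combine 400 µL of plasma with 200 µL of 0.1 M phosphate at pH 7.4, 50 µL of 0.75% TSP in D₂O and 10 µL of 240 mM formic acid.
2. Keep the planned field and echo train, and obtain visible concentrations against formate, which is one workable reference. Allow for dilution.
3. Record well-shimmed, protein-free standards of formate and the metabolites under the same conditions.
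4. Measure full widths at half maximum, in Hz, in samples and standards.
5. Find each sample's shim offset by taking its formate width minus the standard formate width.
6. Find each resolved peak's broadening by taking its sample width minus the shim offset minus its standard width.
7. Multiply its visible concentration by (0.567 × broadening + 0.9984).

If a peak had 0.40 Hz of broadening, for instance, a visible 200 µM would become about 245 µM. She can expect to land within roughly 10% of the total.

Heavily overlapped peaks need a different assay, as will strong binders such as tryptophan if their signals disappear. She should book the instrument once formate is in the recipe and the script corrects each sample individually.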